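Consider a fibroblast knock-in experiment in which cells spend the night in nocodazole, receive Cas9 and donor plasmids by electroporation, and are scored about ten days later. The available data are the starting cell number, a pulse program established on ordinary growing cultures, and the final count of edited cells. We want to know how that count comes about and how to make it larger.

An edited cell must survive, take up DNA and integrate it. Ignoring growth, yield = N × S × T × K, where N is the starting number and the other terms are those successive fractions.

Voltage trades S against T. Arrest raises K only slightly but makes cells much easier to kill, so an unchanged pulse can lower the product sharply. The field, voltage divided by gap, must therefore fall. Across 4 mm, replace 300 V (750 V/cm) with 250 V (625 V/cm), giving two 10 ms pulses after 15 hours in 0.7 µg/ml drug.

To locate your own optimum, pulse arrested cells at 75%, 85% and 100% of normal voltage. Calculate S as next-day live cells divided by those in a matched, arrested, unpulsed sample, and maximize S × T.

Alternatively, work on K. Pulsing untreated cells normally with 70 µg/ml nocodazole in the cuvette may roughly quadruple it. That estimate comes from one reporter system and laboratories disagree, so measure K against a DMSO control and sequence both junctions.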